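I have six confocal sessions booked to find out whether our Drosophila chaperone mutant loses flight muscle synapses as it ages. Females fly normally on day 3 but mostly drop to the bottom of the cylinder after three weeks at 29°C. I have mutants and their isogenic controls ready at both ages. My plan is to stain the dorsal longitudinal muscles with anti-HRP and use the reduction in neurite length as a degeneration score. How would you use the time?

An HRP-labeled arbor can stay the same size, or grow, while its synapses deteriorate, because the stain reports membrane alone. This is common in aging mutants with poor flight, so your score could be zero or negative despite real decline.

Spend the sessions measuring how many boutons retain Synapsin and dPak. Add both antibodies to the HRP stain, and collect 30 µm stacks from the same part of fiber D in all four groups. Outline boutons before viewing either marker, so that empty ones stay in the denominator. Set cutoffs on day 3 controls and compute 100 × positive boutons / total boutons for each protein. Then use a genotype-by-age interaction to ask whether the mutant declines more steeply.

Also report length with a two-sided test, bouton counts, and boutons per 1,000 µm, remembering that elongation alone reduces density. Excess marker loss supports defective maintenance, but read it alongside flight, since staining cannot establish function. Use the first session as a pilot, because the supporting evidence is limited and some lines do shorten.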